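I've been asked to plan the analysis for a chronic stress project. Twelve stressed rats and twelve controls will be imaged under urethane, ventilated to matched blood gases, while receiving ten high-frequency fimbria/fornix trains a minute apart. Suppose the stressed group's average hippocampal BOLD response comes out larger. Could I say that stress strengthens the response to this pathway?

The obvious objection is that breathing differences could alter BOLD through carbon dioxide, but matched blood gases cover that.

I'm less comfortable that every reading after the first comes from a circuit we have already driven hard. If that leaves a lasting mark on only some individuals, a group can score higher simply by containing more of them.

Under medetomidine, about half of sessions show a drawn-out first hippocampal response, probably from afterdischarges, and their late responses are larger. I don't know whether urethane permits this. If it does, I could credit stress with what was merely an uneven draw, so the higher mean alone won't support my claim.

I'll have the files coded and examine first-response recovery before averaging anything, keeping slow elevations intact. If all sessions look alike, I'll keep them together. If they separate into prompt and slow recovery, I'll classify them, locate the late plateau, and compare stress with control within each class, one value per rat. A general strengthening should survive that comparison. I'll also show the counts and the all-rat result, since stress might make prolonged responses likelier, which would be a finding in itself and could bias my within-class estimates.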